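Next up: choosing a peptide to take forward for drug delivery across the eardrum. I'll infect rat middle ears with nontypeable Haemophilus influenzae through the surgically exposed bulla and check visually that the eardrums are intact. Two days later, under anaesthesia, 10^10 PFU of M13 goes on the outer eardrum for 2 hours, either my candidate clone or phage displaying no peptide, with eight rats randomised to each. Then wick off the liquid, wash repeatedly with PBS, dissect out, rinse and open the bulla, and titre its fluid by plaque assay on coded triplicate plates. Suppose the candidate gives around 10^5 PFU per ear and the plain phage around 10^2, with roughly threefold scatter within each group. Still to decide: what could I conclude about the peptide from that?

Plaques report infectious phage in the sampled fluid, however they arrived. Since 10^5 PFU is only a hundred-thousandth of the dose, unseen perforations or dissection carry-over could supply that many. However, either should affect both randomised groups. An inert peptide would give similar titres or sporadic high values in both, whereas the observed gap is a thousandfold with only threefold scatter. The plain phage puts this background near 10^2.

A sticky peptide might survive washing and increase carry-over selectively. It would have to remain bound through repeated washes and rinsing, then detach into the interior fluid consistently in every ear, which is unlikely to explain the whole gap.

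Differential amplification is less plausible still. M13 needs F-pilus-bearing E. coli and will not multiply in Haemophilus, and dosing by PFU already accounts for differences in plating efficiency.

The reasonable conclusion is that the peptide increases phage passage across the infected, visibly intact rat eardrum, giving roughly a thousandfold greater recovery, and merits taking forward. Recovery is still only about 0.001% of the dose, and the result does not establish the mechanism or show that the peptide will carry a drug without the phage.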